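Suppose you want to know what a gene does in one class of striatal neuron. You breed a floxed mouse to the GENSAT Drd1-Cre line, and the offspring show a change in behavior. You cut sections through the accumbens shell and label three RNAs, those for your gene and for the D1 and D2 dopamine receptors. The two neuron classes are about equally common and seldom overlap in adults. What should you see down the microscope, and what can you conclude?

The detail to notice is that Cre and the floxed allele have shared every cell since conception. Excision cannot be undone, so adult markers need not tell you where it happened. You probably predicted that half the neurons would stay positive. With this driver, most D2 neurons can lose the message too, leaving perhaps a quarter of all neurons positive, much of that background.

We have little evidence on how general this is. Early recombination is a hypothesis, and indirect downregulation could look the same. Other alleles and lines may be selective, so you measure each combination.

First, and above all, put Cre-negative tissue through the same run, with both receptor markers. Judge the mutant's D2 cells against those D2 cells. Looking only within the mutant hides whatever both classes have lost. Include a germline null whenever one exists.

Second, find out where your probe really binds. If the deletion is short, the probe may run into exons that remain and detect a truncated RNA. RT-PCR spanning the deletion will tell you whether such an RNA survives.

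Third, let the control and null tissue determine your intensity and dot thresholds, and then count without knowing the genotype. Accept a single dot, and you may call a fifth of the null cells positive.

Fourth, work out retention for each class. Take the conditional positive fraction minus the null fraction, and divide by the control fraction minus the null fraction. You hope for about zero in D1 cells and about one in D2 cells.

Finally, match your claim to those numbers. If both are low, you cannot assign the behavior to D1 neurons alone. Even a normally behaving D2 knockout leaves open that both losses are needed. To separate those possibilities, restrict deletion to adult D1 cells and repeat this whole validation.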